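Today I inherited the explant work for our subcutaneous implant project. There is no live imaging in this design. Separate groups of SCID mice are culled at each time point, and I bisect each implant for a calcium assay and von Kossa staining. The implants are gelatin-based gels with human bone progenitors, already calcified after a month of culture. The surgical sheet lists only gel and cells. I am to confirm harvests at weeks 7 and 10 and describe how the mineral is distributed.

Only gel and cells means no BMP-2, which I will verify with the surgeon. My instinct was that existing crystals would seed more, but without an osteoinductive signal they can be resorbed. They should be present in weeks 1 to 3 and may be largely gone after week 5. Using a stain and an assay instead of CT does not change that biology. With no scans to warn me, I could use every animal and end up with blank sections.

So I will move the harvests to weeks 1, 2 and 3. I will also keep unimplanted gels from the same batch as a baseline. Retention will be calcium per whole implant, scaled from the weighed half, divided by the mean baseline calcium. I must not decalcify the halves meant for staining.

That window is only weakly established, so a small pilot with weekly harvests through week 5 should come first. If the team really wants mineral at week 10, I will ask for BMP-2 to be added when the gels go in.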